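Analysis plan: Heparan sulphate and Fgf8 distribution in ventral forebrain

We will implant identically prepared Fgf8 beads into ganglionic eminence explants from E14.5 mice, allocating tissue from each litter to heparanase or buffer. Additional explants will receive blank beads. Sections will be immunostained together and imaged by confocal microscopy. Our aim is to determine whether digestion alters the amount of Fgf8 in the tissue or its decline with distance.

Each profile arises from a bead's output over time and the tissue's handling of that output. Because digestion can also deplete the bead, a weak late profile may conceal extensive early spread.

Both arms will be fixed in parallel at one, two and four hours. These times rest on limited evidence, and we will sample earlier if beads already differ at one hour.

The first outcome will be unsaturated intensity in a thin band inside the bead's boundary. Tissue will be sampled in 10 µm rings to 200 µm. Both readings will be blank-subtracted and scaled to the mean innermost ring of one-hour controls.

Bead intensity will be analysed by treatment-by-time ANOVA, with confidence intervals used to judge agreement. Only at matched times will differences in profile area or slope be attributed to tissue. Residuals will decide between exponential and power-law fits.

At unmatched times, we will report depletion without dividing by bead signal, which would overlook earlier release. Any steady-state claim will require agreement between successive profiles within that arm.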